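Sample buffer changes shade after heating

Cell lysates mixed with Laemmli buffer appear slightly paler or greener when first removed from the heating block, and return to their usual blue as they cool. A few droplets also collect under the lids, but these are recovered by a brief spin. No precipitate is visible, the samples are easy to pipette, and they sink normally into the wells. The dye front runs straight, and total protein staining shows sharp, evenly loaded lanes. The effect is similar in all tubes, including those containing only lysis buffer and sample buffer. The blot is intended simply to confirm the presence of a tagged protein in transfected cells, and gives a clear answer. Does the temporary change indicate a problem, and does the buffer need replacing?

No, the buffer is fine. Bromophenol blue is a pH indicator, and the pH of Tris falls as it heats, so the dye can shift slightly toward its yellow acidic form and look paler or greenish. Cooling reverses this, and your lysate-free tubes show that it comes from the buffers. The droplets are ordinary condensation, so keep cooling, spinning and loading as you are.

A sample that stayed green or yellow at room temperature would be too acidic, which a microliter or so of 1 M Tris at pH 8 usually corrects. With sharp lanes and a clear result, you have nothing to change.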